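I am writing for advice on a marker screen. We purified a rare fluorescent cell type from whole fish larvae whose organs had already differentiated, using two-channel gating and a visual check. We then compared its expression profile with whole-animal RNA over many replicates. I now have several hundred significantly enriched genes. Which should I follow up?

Your best markers may lie well below the top. Digestive cells can pass both of your fluorescence checks in every replicate, and their plentiful, tissue-exclusive transcripts, especially pancreatic enzymes, can outrank markers and stress genes alike.

Check where the leading genes are normally expressed. Regard a cluster from one unrelated organ, and genes correlated with it, as probable carryover. Use the ranks of known markers restricted to your cells to decide how far down to go. Follow up candidates across that span with in situ hybridization in intact animals.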